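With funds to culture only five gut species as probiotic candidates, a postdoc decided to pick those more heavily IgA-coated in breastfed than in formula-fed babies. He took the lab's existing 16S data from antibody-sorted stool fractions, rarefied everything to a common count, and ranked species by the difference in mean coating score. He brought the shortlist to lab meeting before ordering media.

Hold the order until the ranking has been checked against library sizes. A species can climb it because one feeding group had more lopsided sequencing between fractions, an influence that rarefying may leave behind. For each baby, take log2(IgA+ reads / IgA− reads) from the unrarefied data. Its effect is not predictable, so test it in score ~ feeding + log ratio + batch + age, then rank by the feeding coefficient. Favour species that hold up on both lists. If the ratio almost completely separates the feeding groups, resequence before choosing.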